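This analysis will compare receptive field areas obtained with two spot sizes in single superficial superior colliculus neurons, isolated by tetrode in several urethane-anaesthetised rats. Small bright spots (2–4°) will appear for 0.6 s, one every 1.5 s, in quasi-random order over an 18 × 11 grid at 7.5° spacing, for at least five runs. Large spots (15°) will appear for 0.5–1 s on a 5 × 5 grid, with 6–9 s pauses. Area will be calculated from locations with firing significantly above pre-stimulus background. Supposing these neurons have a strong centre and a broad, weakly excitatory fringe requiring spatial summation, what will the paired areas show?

Small-spot mapping suits cells such as retinal ganglion cells, where one small patch of the centre can trigger spikes. A fringe requiring summation lacks that property. A 15° spot covers roughly 14–56 times the area of a small one, so it can recruit input that small spots leave below threshold.

The method also assumes stable responsiveness, and collicular neurons do habituate. However, their habituation is largely specific to location. With 198 positions, each small-spot location recurs only about every five minutes, and a centre covering several positions is hit roughly once a minute on average. The 1.5 s interval therefore greatly overstates the repetition experienced, and habituation is unlikely to create the difference.

Large spots can also overlap the centre from outside it, widening the map by up to about 7.5° on each side, while their coarse grid makes the boundary imprecise. This adds to the expected difference without reversing it.

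The paired areas should be consistently larger with large spots, plausibly severalfold, because small spots map mainly the centre and large ones also reveal the fringe. To estimate the fringe's own contribution, compare the large-spot map with the small-spot map expanded by the large spot's radius.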